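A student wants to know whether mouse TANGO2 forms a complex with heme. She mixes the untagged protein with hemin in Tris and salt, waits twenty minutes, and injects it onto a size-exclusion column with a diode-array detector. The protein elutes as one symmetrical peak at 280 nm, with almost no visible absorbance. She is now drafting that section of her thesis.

**Does this exclude binding?**
No. With ferric hemin, this family's Soret signal near 412 nm may emerge only after four hours or longer.

**What should she change?**
She should incubate parallel mixtures with and without 5 mM fresh dithiothreitol, which can give a faster, stronger signal. Before concluding anything, she should inject aliquots across six hours, keeping the tubes dark.

**How should she judge the outcome?**
She should look for growing 412 nm absorbance eluting with protein, beyond identically treated single-component controls. Timing evidence is mostly bacterial, and complexes can dissociate on columns, so she should also scan the uninjected mixtures.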